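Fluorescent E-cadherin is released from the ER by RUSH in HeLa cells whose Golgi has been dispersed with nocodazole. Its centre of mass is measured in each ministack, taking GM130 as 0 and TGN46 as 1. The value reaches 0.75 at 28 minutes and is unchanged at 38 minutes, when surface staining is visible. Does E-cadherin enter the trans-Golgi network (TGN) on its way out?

Chase for 60 minutes or more, until the ER drains. The reason follows from how fluorescence adds.

Fractions fᵢ at positions xᵢ give the centre Σfᵢxᵢ. Irreversible release probably keeps replenishing cis cargo, so with cis fraction c and the remainder in the TGN, the centre is 1 − c. Thus 0.75 could mean three-quarters has already arrived.

Draining should therefore raise the value, plateau-time immunogold microscopy should reveal two peaks, and a soluble furin-site reporter should emerge cleaved. Results differ among labs, so verify all three before concluding passage.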